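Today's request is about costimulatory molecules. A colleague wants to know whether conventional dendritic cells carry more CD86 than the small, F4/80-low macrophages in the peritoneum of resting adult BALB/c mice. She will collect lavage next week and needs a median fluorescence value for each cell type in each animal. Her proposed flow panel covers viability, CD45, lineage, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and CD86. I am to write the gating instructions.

Among resting F4/80-low MHCII+ peritoneal cells, those carrying both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent dendritic cells. A CD115 gate would therefore blend both lineages into her macrophage median and leave some dendritic cells out of the other. CD64 and CD206 would not sort this out cleanly.

I will have her stain the surface markers cold, then fix, permeabilize and stain for RELMα, with an identically treated fluorescence-minus-one tube to set the cutoff. Within the F4/80-low MHCII+ gate, her macrophages will be all CD115+ CD11c− cells plus the RELMα+ double positives. Her dendritic cells will be the CD115− CD11c+ cells plus the RELMα− double positives, leaving out any Ly6C+ events as probably monocyte-derived. She should calculate CD86 medians from these combined gates and compare them within each mouse.

The split rests on small chimera experiments, so I want to check it in her strain. CD115− dendritic cells should be essentially RELMα-negative, and the CD115+ CD11c− gate should contain clear positives.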